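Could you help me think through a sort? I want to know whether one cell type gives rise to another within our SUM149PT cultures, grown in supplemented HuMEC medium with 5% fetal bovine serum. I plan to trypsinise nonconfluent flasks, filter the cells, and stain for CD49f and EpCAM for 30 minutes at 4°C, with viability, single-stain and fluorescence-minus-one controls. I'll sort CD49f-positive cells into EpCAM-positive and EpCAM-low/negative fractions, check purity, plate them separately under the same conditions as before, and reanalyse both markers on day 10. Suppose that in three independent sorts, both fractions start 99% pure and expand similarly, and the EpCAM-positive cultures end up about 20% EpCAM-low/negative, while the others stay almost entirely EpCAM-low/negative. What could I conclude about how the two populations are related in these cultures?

The main alternative to conversion is outgrowth of the 1% of EpCAM-low cells left in your positive fraction. Going from 1% to 20% requires about a 25-fold relative expansion, or between four and five extra doublings in ten days. Your fractions expand similarly, so that would need a large growth advantage appearing only in mixed culture, in all three sorts. That is unlikely.

Serum can influence differentiation, so you might wonder whether it creates the shift. However, your cells were already growing in this medium, and both fractions return to it. Serum could help set the conversion rate, but conversion under those conditions is exactly what you are asking about. It limits extrapolation to other media or tumours without undermining this result.

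Trypsin can also reduce surface EpCAM, and cells near a gate can cross it through measurement noise. With matched harvesting and gates, though, those effects should also have appeared around the initial sort and purity check. They are poor explanations for a reproducible rise from 1% to 20%.

You could conclude that, in these cultures, CD49f-positive, EpCAM-positive cells give rise to EpCAM-low/negative cells, with little or no reverse conversion detectable over ten days. The relationship is therefore predominantly one-way under these conditions. That doesn't tell you whether every EpCAM-positive cell can convert or only a subset, establish that they are stem cells, or exclude rare or slower reversion.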